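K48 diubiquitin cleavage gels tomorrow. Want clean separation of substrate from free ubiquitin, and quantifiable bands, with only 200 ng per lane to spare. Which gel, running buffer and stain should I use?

I'd use a 12% or 4 to 12% Bis-Tris gel, MES SDS running buffer and SYPRO Ruby. MES separates diubiquitin (17 kDa) from ubiquitin (8.6 kDa) much better than MOPS, and SYPRO Ruby is linear and sensitive enough to measure the 20 ng released by 10% cleavage.

1. Stop reactions in LDS sample buffer with DTT. Skip boiling, which can make ubiquitin chains smear.
2. Load a 1 mm gel with narrow wells, including a time zero, an enzyme-only lane and ubiquitin standards from 10 to 200 ng.
3. Run at 200 V for about 35 minutes, keeping the dye front on the gel.
4. Fix promptly in 50% methanol and 7% acetic acid, twice for 30 minutes, because ubiquitin diffuses out easily.
5. Stain overnight in the dark, wash for 30 minutes in 10% methanol and 7% acetic acid, and rinse in water.
6. Image below saturation and calculate monoubiquitin as a fraction of both bands combined, which cancels loading differences.

If you need results tomorrow, use the rapid microwave staining protocol. Silver is sensitive enough for a yes or no answer but quantifies poorly, while colloidal Coomassie may miss early product. A 16% Tris-Tricine gel is an equally good, slower substitute for Bis-Tris.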